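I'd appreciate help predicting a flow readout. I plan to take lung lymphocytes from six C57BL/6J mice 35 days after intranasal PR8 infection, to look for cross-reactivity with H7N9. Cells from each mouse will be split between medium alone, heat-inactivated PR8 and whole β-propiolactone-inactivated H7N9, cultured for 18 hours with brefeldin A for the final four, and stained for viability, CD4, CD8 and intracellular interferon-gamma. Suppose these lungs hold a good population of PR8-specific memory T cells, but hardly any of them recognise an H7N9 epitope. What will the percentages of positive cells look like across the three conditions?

You should see a clear rise in interferon-gamma-positive cells with PR8, while H7N9 stays at or just above the medium control. As rough estimates, expect 0.1–0.5% of CD4 cells to be positive in medium, one to several percent with PR8, and a few tenths of a percent with H7N9. CD8 cells should follow the same order, probably with a smaller PR8 response.

Antigen-presenting cells in the preparation take up the virions and display their peptides, and memory T cells that recognise those peptides make interferon-gamma, which accumulates during the brefeldin A treatment. Inactivated virus enters the MHC class II pathway readily, whereas class I display depends largely on cross-presentation. That is why the CD4 response will probably be the stronger one.

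Could 18 hours with whole virus switch on T cells regardless of their specificity? Viral RNA can stimulate innate sensors, and memory cells can make interferon-gamma in response to IL-12 and IL-18. However, a large bystander response needs substantial amounts of those cytokines, and non-replicating virus in a lymphocyte-enriched culture is generally a weak stimulus for them. NK cells, which respond most readily, largely fall outside your CD4 and CD8 gates. Any such effect should therefore add only a little background, well short of the PR8 response.

After subtracting each mouse's medium value, you should have a consistent PR8 response across the six animals and an H7N9 response close to zero.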